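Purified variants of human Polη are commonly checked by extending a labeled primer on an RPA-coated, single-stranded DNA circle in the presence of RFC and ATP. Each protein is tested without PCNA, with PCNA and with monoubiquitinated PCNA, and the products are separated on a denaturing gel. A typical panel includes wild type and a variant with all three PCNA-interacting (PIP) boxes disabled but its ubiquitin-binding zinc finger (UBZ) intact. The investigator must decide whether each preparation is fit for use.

Expect a sound triple PIP mutant to extend less with either clamp than without one. Loading apparently obstructs the primer end, and the polymerase needs an internal box, PIP1 or PIP3, to overcome this. The UBZ gives stimulation only when at least one PIP box remains. A specification of "unchanged by PCNA" or "partly rescued by ubiquitin" would therefore reject good protein.

Choose conditions in which the no-PCNA signal is strong enough to show a fall. Measure the fraction of primers extended past a fixed length, then divide each clamp value by the same protein's no-PCNA value. Wild type should give ratios above one, confirming loading. Accept the mutant if both ratios are below one and its no-PCNA activity matches a reference preparation. Equal lanes call for checks of loading and signal saturation, while stimulation suggests a mix-up or a contaminating polymerase.

The evidence is limited and qualitative, so set numerical limits from replicates of verified preparations. The effect may differ with other protein ratios or on linear DNA, and omitting RFC tests whether it depends on loading.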